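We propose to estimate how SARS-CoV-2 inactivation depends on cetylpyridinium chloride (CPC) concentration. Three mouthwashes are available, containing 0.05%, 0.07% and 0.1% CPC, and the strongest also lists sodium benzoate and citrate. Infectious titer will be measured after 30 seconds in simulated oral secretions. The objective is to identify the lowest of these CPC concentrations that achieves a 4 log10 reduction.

The conventional analysis would plot each product's reduction against its labeled concentration, which confounds dose with formulation. Benzoate suppresses CPC in this system. The 0.1% product could yield only around 3 log10 even though 0.07% CPC alone exceeds 5, making more CPC appear worse.

The primary analysis will therefore use CPC alone at all three concentrations. Reduction will be the mean log10 control titer minus the mean log10 treated titer.

The secondary analysis will compare each plain solution with the same solution plus one excipient at its product level, beginning with benzoate. All arms will share pH, soil load and exposure time. Suppression will be estimated as the plain reduction minus the supplemented reduction. Readings below detection will be reported as bounds, and pairs with two such readings will be rerun with shorter contact.

Mouthwash results will be attributed to the formulations, without assuming that benzoate explains the full gap. We will select the lowest concentration at which CPC alone reaches 4 log10.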